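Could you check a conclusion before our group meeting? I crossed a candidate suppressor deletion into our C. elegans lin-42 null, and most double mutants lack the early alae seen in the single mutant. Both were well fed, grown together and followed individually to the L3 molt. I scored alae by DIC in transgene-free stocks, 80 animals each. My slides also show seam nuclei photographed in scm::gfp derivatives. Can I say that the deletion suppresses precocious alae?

A rushed claim of suppression can credit a gene with a marker's effect when alae are scored in animals carrying a multicopy reporter such as scm::gfp, which can leave lin-42 nulls with hardly any early alae. Your alae scores come from transgene-free stocks, however, so that cannot explain them. The marked derivatives supplied only the photographs.

Proceed with the usual comparison. Run Fisher's exact test between single and double mutants for any alae and for complete alae. If the tests support the reduction, present it as suppression.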